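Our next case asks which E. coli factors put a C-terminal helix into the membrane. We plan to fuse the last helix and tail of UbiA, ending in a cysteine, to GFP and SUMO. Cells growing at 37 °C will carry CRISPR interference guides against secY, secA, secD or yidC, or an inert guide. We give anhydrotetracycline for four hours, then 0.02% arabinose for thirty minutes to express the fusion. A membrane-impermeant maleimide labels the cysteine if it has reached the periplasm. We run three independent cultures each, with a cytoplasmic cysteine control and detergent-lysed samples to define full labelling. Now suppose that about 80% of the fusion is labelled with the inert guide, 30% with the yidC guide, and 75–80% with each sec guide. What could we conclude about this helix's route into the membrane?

Labelling falls by fifty percentage points with the yidC guide and by at most five with the sec guides. Because the fusion is made after depletion, this largely reports new insertion.

Residual SecY or SecA could conceal a requirement, but would have to sustain nearly normal insertion. Four hours at 37 °C allows several doublings, plausibly diluting existing protein roughly tenfold or more, and all three sec guides agree. The substrate also makes a hidden requirement unlikely: its helix emerges only as translation ends, and its tiny tail should need neither the SecA motor nor the SecY channel. Accumulation of a Sec precursor, such as pro-OmpA, would confirm functional depletion.

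YidC loss could instead act indirectly by weakening the proton motive force. That would have to account for most of the drop, while Sec depletion, which also disrupts respiratory complex assembly, had almost no effect. Direct action is more economical, since short-tailed helices suit YidC.

The best reading is that this helix inserts post-translationally through YidC, with little or no need for SecY, SecA or SecD. The remaining 30% may reflect residual YidC or unassisted insertion. This conclusion applies to the isolated helix fusion, and supports the same route in full-length UbiA without establishing it.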